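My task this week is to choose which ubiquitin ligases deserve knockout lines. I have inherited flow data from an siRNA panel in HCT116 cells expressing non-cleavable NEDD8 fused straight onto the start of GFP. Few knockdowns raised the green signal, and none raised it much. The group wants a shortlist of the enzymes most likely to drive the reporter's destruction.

A quick ranking could discard the very ligases we want, because this direct fusion barely fluoresces in mammalian cells even when stabilized. I will rebuild it with an eight-residue spacer and confirm that it still degrades rapidly. That remedy may not transfer to every line, so I will inhibit ubiquitin E1 in ours and calculate added fluorescence per added unit of blotted protein. If this approaches the value for a reliably fluorescent, destabilized GFP, I will repeat the panel and then choose. Otherwise, I will rank the knockdowns by blot.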